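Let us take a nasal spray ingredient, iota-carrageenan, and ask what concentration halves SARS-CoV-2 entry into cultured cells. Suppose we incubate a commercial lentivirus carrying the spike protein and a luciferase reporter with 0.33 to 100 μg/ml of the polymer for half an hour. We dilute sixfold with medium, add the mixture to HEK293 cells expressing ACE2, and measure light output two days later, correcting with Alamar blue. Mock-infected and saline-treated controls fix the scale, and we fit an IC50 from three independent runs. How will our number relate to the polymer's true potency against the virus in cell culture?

The light I measure reports lentiviral particles that attached, entered, reverse-transcribed and expressed luciferase, so I need to ask what else could dim it. Dead cells would, but carrageenan is well tolerated at these concentrations, and Alamar blue would reveal substantial losses. A large, charged polymer is also unlikely to reach the cytoplasm and inhibit the reporter. If entry were untouched, I would expect an essentially flat curve.

Could the polymer act on the lentiviral particle instead of spike? Sulfated polysaccharides hinder attachment of many enveloped viruses, so a curve alone cannot establish spike specificity. To mislead me badly about potency, though, the surrogate would have to be much more sensitive than the coronavirus. Both use spike here, and spike has basic surfaces that bind heparan sulfate, giving carrageenan a plausible common target. Interference with attachment also precedes the choice of entry route, which makes the particular cell line less decisive.

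Then there is the dilution. The particles meet 0.33 to 100 μg/ml during preincubation, but the cells see roughly 0.055 to 17 μg/ml. Which matters more depends on how quickly the polymer dissociates, so I would state the basis of the IC50 and compare it only with values expressed the same way.

I expect our number to be a reasonable estimate of potency against authentic SARS-CoV-2 under comparable exposure, roughly within severalfold to an order of magnitude. I would report it as a pseudovirus entry IC50, since the exact value in a multicycle infection will depend on the cells, inoculum and timing.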